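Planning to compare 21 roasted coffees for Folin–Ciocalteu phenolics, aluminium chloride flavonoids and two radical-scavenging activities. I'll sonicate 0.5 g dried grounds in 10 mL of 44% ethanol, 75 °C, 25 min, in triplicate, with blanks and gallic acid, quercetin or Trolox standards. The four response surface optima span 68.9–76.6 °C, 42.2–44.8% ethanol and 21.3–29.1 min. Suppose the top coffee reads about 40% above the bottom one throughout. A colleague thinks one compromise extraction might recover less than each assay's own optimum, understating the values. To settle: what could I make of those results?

Answer: the results would support a real difference between the coffees. The top one yields about 40% more Folin–Ciocalteu phenolics, flavonoid response and radical-scavenging activity than the bottom one, and the single extraction is suitable for the comparison.

Reasons: the colleague's concern would matter if the optima were far apart, or if recovery fell steeply around them. Here all four nearly coincide, and the chosen conditions lie inside every range, at most about 6 °C, 2 percentage points of ethanol and 4 minutes from any optimum. A response surface is flat near its maximum, so offsets this small should cost a few percent at most, as a rough estimate. That is probably similar to the scatter between replicate extractions.

Every coffee also gets the same treatment, so any small shortfall should apply in similar proportion and largely cancel in the ratio. Creating a 40% gap between otherwise equal coffees would require recovery from one to be nearly 30% lower than from the other, far beyond what these offsets could plausibly cause.

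Reporting: give means and standard deviations as gallic acid, quercetin or Trolox equivalents per gram of dry grounds, with the extraction conditions stated. Use ANOVA with Tukey comparisons to see which coffees separate, as close neighbours in the ranking may be indistinguishable. Keep 44% ethanol, 75 °C and 25 minutes for all four assays.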